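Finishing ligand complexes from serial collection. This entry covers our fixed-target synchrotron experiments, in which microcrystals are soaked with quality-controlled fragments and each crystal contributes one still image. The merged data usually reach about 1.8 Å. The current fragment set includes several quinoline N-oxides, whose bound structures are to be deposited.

1. Calculate a difference map before placing the fragment or site waters. N-oxide oxygen can relocate to carbon, seemingly under X-rays, so stock purity cannot establish the bound species. Evidence is scant, and brief exposures are no guarantee.
2. Orient the ring, then find where its oxygen attaches. Inspect the neighboring carbons too, because a bare nitrogen could mean either loss or migration.
3. If relocation is plausible, refine N-oxide and 2-quinolone identically and compare local difference peaks, since R-free cannot decide.
4. Deposit what the density shows and report what was soaked. If unresolved, keep the supplied fragment and note the doubt.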